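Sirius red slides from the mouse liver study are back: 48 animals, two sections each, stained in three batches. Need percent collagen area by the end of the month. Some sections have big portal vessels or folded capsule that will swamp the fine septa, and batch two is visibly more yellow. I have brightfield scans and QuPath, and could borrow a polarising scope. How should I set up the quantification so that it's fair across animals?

I'd use the brightfield scans in QuPath, with fixed exclusion rules, stain correction by batch and blinded filenames. First check that treatment groups are spread across batches. If they aren't, restain spare sections together, because software can't separate batch from treatment.

1. Detect tissue, shrink the outline by about 100 µm to remove capsule, and exclude folds and tears.
2. Exclude large vessels and their collagen cuffs using one cutoff, say lumens over 150 µm. Keep small portal tracts and septa.
3. Set the background and red and yellow stain vectors for each batch, using comparable regions. This should handle most of batch two's extra picric acid.
4. Threshold the deconvolved red channel at 0.5 to 1 µm per pixel with minimal smoothing. Tune it on mild and severe cases from every batch, then lock it and script the run. If one threshold fails, train a single pixel classifier across all batches.
5. Divide summed collagen area by summed tissue area across both sections, omitting lumens, to get one value per mouse. If steatosis varies, also report it with fat vacuoles excluded.
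6. Inspect every overlay, compare controls across batches, and include batch in the statistical model.

Borrow the polarising scope only if colour correction fails, as it can miss fine fibres and, with linear polarisers, depends on orientation. Pilot six slides before annotating the rest.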